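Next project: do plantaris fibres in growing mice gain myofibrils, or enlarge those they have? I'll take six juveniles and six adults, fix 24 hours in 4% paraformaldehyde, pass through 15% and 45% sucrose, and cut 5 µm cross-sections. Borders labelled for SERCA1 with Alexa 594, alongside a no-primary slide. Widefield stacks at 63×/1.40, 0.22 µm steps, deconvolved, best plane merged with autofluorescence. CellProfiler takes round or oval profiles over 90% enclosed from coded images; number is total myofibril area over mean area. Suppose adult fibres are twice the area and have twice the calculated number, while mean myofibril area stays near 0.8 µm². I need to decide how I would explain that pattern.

The calculated number is total myofibril area divided by mean area, so it doubles automatically if fibre area doubles while packing and mean size stay constant. The interpretation therefore rests on whether the method would have detected larger myofibrils.

Blur and automated outlining could shift borders or merge neighbours. However, a 0.8 µm² profile is about 1.0 µm across, whereas lateral resolution with this objective and dye is roughly 0.27 µm. Growth entirely by enlargement would give profiles of 1.6 µm², about 1.4 µm across, which would be easy to distinguish with adequate pixel sampling. A border error of a few tens of nanometres would alter absolute areas, but similarly at both ages. To conceal a doubling, the error would have to differ between ages by roughly 0.2 µm on every side, which is implausible with identical processing. Shrinkage during fixation and sucrose treatment should likewise be largely shared.

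The shape and enclosure filter could also exclude large, irregular myofibrils and hold the mean artificially steady. For that to explain the result, much of the added adult area would have to lie in rejected profiles, making the accepted fraction of area fall markedly with age. This would be apparent in the overlays. SERCA1 should outline myofibrils well in the predominantly fast plantaris at both ages, and the filter usefully removes profiles merged across broken borders, so a bias of that size is unlikely.

The pattern is best explained by fibres gaining myofibrils, roughly doubling their number per cross-section with little change in average size over this age interval. The counts are estimates and apply to SERCA1-positive fibres. They do not reveal how the extra myofibrils arise, since new assembly and enlargement followed by splitting could both leave the mean near 0.8 µm².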